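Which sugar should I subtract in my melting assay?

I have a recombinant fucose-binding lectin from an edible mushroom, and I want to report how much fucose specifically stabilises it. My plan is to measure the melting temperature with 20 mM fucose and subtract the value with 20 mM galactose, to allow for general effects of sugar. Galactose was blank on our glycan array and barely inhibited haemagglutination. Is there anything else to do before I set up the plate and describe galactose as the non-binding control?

Measure the binding of free galactose directly, by isothermal titration calorimetry. Your two negatives share a blind spot. A separate pocket enclosing the anomeric hydroxyl would reject the array's tethered galactose, and it could fill without releasing any red cells. Galactose might bind as well as fucose does, and subtracting it would then be expected to understate the stabilisation. Nobody knows how common such pockets are.

Try twenty 2 µL injections of 20–50 mM sugar into roughly 50 µM lectin, with buffers matched and dilution heats subtracted. Include fucose and a few alternative controls, aiming to end severalfold above Kd. If n[protein]/Kd is below about 1, fix the stoichiometry n at several plausible values and check that Kd holds steady.

Then calculate occupancy as [sugar]/(Kd + [sugar]). At your 20 mM, even a Kd of 20 mM fills half the sites. Pick a sugar that leaves them nearly empty, and confirm a flat trace at a second temperature.

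If you have no calorimeter, compare melting temperatures across concentration series of several dissimilar sugars against buffer alone before subtracting anything.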